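## Dams with pups barely bury marbles

A lactating mouse tested with her pups buries almost nothing: about one marble in 20, and often none. Keeping the litter with her seems a sensible way to avoid stress, but it leaves almost no room to measure a decrease, so an effective treatment would look inactive. This happens in healthy C57BL/6J dams. Watch for it whenever you expect a treatment to reduce burying in nursing mothers.

The cause is the pups' presence during the test. Burying stays low in both home and novel cages, so changing the cage does not help. Removing the pups raises it in both.

## Test the dam without her litter

Separate the dam for the test, and compare treated dams with vehicle controls separated for the same time. Report the result as burying during pup separation.

One workable protocol uses postpartum day 10 and litters of six. Move the dam to a cage with 5 cm of sawdust and keep her pups warm in another room. After 30 minutes, add 20 marbles, and count those at least two-thirds covered 20 minutes later.

## A dose that works in dams can fail in other females

Citalopram at 5 mg/kg/day intraperitoneally for five days, ending 30 minutes before testing, brings burying in separated dams down to roughly the level seen with pups present. The same regimen has no detectable effect on burying in nulliparous females, which have never had a litter. One possible explanation is that lactation increases sensitivity to this class of antidepressant. Alternatively, the drug may blunt the acute reaction to being taken from the litter.

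Do not discard a dose for dams because it fails in nulliparous females. Nor should you assume that all nonlactating mice are insensitive: males respond to this regimen in a different assay, the forced swim test.

## Other strains, days and treatments

The low baseline and the drug response could differ in other strains, on other postpartum days or in postpartum depression models. The response could also differ with other drugs or routes, so judge those in dams directly.

In a new setup, first compare about five to eight untreated dams with pups against a similar number without. If those with pups bury only zero to two marbles and separated dams bury clearly more, run the treatment experiment with the litter removed.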